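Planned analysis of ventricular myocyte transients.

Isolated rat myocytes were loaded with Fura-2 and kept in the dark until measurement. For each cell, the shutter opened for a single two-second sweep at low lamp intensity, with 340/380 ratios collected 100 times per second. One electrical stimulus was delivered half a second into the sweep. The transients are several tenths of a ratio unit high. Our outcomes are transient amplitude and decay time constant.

We will use a constant baseline. Unequal fading of the two signals can shift the ratio appreciably over minutes, which calls for extrapolating an exponential fitted before the stimulus. These sweeps involve only two seconds of weak light, so any shift is negligible beside the transients, and no drift correction is needed.

From each background-corrected ratio trace, we will subtract the mean of the first half second. We will measure the peak A at time tp, fit the decline with A·exp[−(t − tp)/τ], inspect the residuals, and report A and τ.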